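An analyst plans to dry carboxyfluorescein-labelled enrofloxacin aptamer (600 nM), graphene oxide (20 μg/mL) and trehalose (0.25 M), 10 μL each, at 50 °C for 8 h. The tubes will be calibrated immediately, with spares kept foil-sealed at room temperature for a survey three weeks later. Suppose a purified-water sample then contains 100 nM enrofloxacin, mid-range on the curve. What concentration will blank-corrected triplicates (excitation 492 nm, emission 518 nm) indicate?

I'm being asked to trust a day-zero curve three weeks later, so I need to consider what could change in the tube. Trehalose drying is best known for protecting proteins and membranes, and it relies on forming a glass that immobilizes them. Does this material suit that approach? A short DNA strand is less demanding than an enzyme, since it can refold on rehydration and hydrolyses very slowly when dry. Fluorescein is mainly vulnerable to light, which the foil excludes. Shifting the result substantially would take damage to a sizeable fraction of the probe, and that is unlikely in three weeks.

Graphene oxide is the less conventional ingredient, because its sheets can restack or bind DNA more tightly with time. That would change the slope, which blank subtraction cannot repair. But I calculate about 0.85 mg of trehalose against 0.2 µg of graphene oxide, roughly a 4,000-fold excess by mass, so the sheets should be well embedded and immobile. Any changes caused by the 50 °C drying are already present in the calibration tubes.

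The glass does need to stay dry, as moisture would soften it and let the sugar crystallize. Eight hours should be ample to dry 30 µL in an open tube, and an intact foil seal should keep it that way.

I therefore expect the triplicates to indicate about 100 nM, within ordinary assay scatter, which I'd roughly put at 10–20%. The analyst should use blanks from the stored batch and the original volume, incubation time and reader settings.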